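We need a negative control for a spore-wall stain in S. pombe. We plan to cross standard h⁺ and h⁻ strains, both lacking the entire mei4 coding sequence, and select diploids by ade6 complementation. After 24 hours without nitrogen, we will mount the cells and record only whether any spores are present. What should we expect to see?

Leakiness is the obvious concern with an arrest mutant, but complete deletions in both parents leave no Mei4 to leak.

Your selection also leaves mating type unsecured, so the cells may behave differently from one another. Such diploids include cells that express one mating type or that mate, probably because mat1 switches. In a bulk DNA profile this is misleading, since the first group should mimic a replication block and the second adds to the higher peaks. That is why those experiments call for doubly selected, nonswitching H1Δ17 diploids.

To mislead you, however, the subpopulations would have to give different answers to your question. Cells with one mating type cannot enter meiosis, cells with both arrest for lack of Mei4, and cells that fuse still have no mei4 gene. Expect no spores from any of them, and make your ade6 diploids as planned.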